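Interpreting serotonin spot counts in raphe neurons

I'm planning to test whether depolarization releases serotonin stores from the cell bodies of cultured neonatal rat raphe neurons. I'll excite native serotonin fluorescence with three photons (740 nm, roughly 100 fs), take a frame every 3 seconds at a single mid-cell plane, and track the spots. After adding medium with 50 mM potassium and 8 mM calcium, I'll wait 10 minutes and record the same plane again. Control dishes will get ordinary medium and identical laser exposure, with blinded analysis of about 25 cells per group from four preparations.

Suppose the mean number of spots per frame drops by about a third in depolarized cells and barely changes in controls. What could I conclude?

My first thought is that a spot can leave a thin optical section without releasing anything. But random movement brings spots in as often as it takes them out, so it would shorten tracks without lowering the mean count. To explain this result, depolarization would have to shift a net third of the spots away from the middle of the cell and hold them there, still full. Some transport towards the membrane is plausible, but my section includes a rim of membrane too, and such transport is itself an expected prelude to secretion. Redistribution could alter the size of the drop, but I doubt it would create all of it.

I also wonder about bleaching or light-induced leakage. The controls receive the same exposure and barely change, so those look small. Meanwhile, high potassium with ample calcium is just the stimulus I would expect to empty vesicles.

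I would conclude that depolarization depletes detectable somatic serotonin stores, most likely by releasing them. I would report a third fewer spots in the sampled plane, which need not equal a third of the cell's serotonin, since spots vary in content and may be clusters. Whole-cell stacks would quantify the amount lost, and calcium-free stimulation would test for exocytosis specifically.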